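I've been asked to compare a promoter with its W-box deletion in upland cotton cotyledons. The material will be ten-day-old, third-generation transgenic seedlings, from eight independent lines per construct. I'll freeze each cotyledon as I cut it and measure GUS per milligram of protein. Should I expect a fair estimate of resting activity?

Insertion position is the obvious worry, but eight lines each will let me judge that variation.

Defence motifs and a reporter do bring to mind preparations that provoke living cells before measurement, much as pipetting makes certain fragile human cells blister before electrical recording. In transient cotton assays, LBA4404 gives about ten times the signal of GV3101 and four times that of EHA105, but it and Silwet L-77 heighten wound transcription. Hence the compromise of EHA105 with 0.01% Tween 20.

That trouble requires an inoculation, though, and these seedlings inherited their reporter. They meet neither bacteria nor surfactant, and freezing leaves no time to make enzyme after the cut. I expect a fair resting comparison. I'll run the ordinary fluorometric assay, subtract non-transgenic background, and compare the constructs with each line as one replicate.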